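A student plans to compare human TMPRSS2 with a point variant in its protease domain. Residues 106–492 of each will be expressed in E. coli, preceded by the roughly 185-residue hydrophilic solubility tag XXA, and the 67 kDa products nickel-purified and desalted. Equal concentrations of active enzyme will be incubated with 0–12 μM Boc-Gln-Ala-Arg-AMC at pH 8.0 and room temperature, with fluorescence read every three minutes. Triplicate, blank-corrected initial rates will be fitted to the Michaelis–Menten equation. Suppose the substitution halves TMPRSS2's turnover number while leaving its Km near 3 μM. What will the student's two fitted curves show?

I'm thinking first about what bacterial expression and nickel purification suit best, which is a protein that folds in the cytoplasm and needs no processing. TMPRSS2 needs disulfide bonds and cleavage after Arg255, and a solubility tag can keep misfolded molecules dissolved. A 67 kDa band therefore says little about activity, and a twofold difference in active fraction could mimic or hide the effect. But the comparison specifies equal concentrations of active enzyme. Provided that means active sites, measured by titration, inactive material reduces the yield without distorting the ratio. I also see little reason for a tag shared by both proteins, and placed away from the protease domain, to affect their handling of a tripeptide differently.

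Next I wonder whether reading every three minutes captures initial rates. With only a few micromolar substrate, too much enzyme would cause early depletion, particularly for wild type, and inflate its apparent Km. Keeping consumption below about 10% over the fitted readings is a simple matter of dilution. The range itself is adequate, since 12 μM is four times Km and reaches 80% of Vmax, enough to resolve a twofold change.

I expect two hyperbolas of the same shape, with the variant at half the wild-type rate at every substrate concentration. Both will reach half their own Vmax near 3 μM and will still be rising gently at 12 μM. The fits should give similar Km values, with the variant's Vmax, and hence its kcat and kcat/Km, about halved.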